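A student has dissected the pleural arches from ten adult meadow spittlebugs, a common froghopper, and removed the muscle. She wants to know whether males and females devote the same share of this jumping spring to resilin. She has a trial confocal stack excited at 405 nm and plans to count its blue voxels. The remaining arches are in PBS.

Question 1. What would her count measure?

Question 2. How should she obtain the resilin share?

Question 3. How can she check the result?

Answer 1. Chitinous cuticle fluoresces blue under 405 nm light, just as resilin does. In these thick arches the contrast is inadequate, so her count would mix both materials and probably overestimate resilin, by an unmeasured amount.

Answer 2. She should stain the resilin overnight with 0.01 mg/ml Acridine Orange in PBS containing 1% Triton X-100. After ethanol dehydration and mounting in methyl salicylate, she should image the dye at 488 nm, collecting 520–580 nm, and the cuticle at 405 nm, collecting 410–465 nm. An unstained arch guides the detector offset needed to suppress cuticle's weaker signal at 488 nm. She then segments resilin from the dye channel and assigns the remaining blue material to cuticle. The share is resilin voxels divided by the sum of resilin and cuticle voxels.

Answer 3. The dye is not chemically specific, so she should photograph each arch under wide-field ultraviolet before staining and check that the regions agree. She should also confirm on one arch that the stain survives clearing, and repeat the count at several thresholds.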